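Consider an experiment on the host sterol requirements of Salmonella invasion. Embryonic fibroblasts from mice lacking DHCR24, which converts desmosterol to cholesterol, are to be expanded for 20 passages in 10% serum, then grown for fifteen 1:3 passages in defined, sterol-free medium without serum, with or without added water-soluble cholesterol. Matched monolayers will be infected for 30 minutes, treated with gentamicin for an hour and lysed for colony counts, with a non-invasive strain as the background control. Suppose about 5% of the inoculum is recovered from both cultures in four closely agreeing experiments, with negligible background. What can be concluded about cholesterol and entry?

Let's start with whether the cholesterol has really gone. The cells acquire plenty during growth in serum, but fifteen 1:3 passages dilute it by three to the fifteenth power, or about fourteen million. To hide a membrane requirement, an appreciable fraction would have to remain. With synthesis blocked and sterol-free medium, we have no evident source to replenish it, so carryover is not a credible explanation.

Now we draw the pathway and ask what takes its place. Without DHCR24, the cells accumulate desmosterol, which differs from cholesterol by one side-chain double bond and can perform many of its membrane functions. It should be the major sterol in the unsupplemented cells. We are therefore comparing desmosterol-containing membranes with cholesterol-containing ones, which tests the need for cholesterol itself while leaving a general sterol requirement open.

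For the readout, negligible recovery of the non-invasive strain tells us that surviving extracellular bacteria and nonspecific uptake contribute little. The short assay also leaves little time for intracellular growth to compensate for an entry defect, so 5% represents substantial invasion in both cultures.

We can conclude that cholesterol itself is not required for efficient Salmonella entry into these fibroblasts, and that adding it gives no detectable advantage under these conditions. We cannot extend that to independence from sterols or ordered membrane domains, because desmosterol may substitute. That broader question would need acute sterol depletion and add-back, with cell viability checked.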